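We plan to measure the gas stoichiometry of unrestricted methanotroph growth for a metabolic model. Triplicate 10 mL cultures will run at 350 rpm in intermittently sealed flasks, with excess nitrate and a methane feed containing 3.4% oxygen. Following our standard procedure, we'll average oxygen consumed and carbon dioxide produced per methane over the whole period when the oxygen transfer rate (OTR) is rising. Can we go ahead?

Look at how the averaging window is defined. It takes a rising rate as proof of sufficient supply, although the supply comes from a sparse, periodically closed compartment. Increasing demand can drain a compartment like that enough to slow delivery, blurring the boundary between sufficiency and shortage.

Your window would therefore include oxygen-limited cells. As limitation develops, oxygen used per methane moves from roughly 1.5 towards 2, and carbon dioxide per methane from about 0.5 towards 0.9. Your model would burn too much carbon and put too little into biomass.

Change the window before you start. At this oxygen level, expect OTR to curve into its plateau over several hours, probably in part because headspace oxygen falls during closures and from cycle to cycle. You won't get the clean corner that air provides. For each flask, find the interval where ln(OTR) rises linearly, and average the ratios only there. Plot them against time to confirm that they are steady within that interval, and report the shoulder and plateau separately.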